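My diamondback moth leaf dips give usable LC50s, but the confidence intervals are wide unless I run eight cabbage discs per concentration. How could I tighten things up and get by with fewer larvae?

The biggest saving usually comes from placing the concentrations better, since doses that kill almost none or almost all say little about the LC50. Use your existing curves to pick five concentrations spanning roughly 15 to 85% mortality, often about twofold apart. I'd try six discs of five larvae at each, plus controls, for 180 larvae in total. More discs with fewer larvae on each helps because larvae sharing a disc also share its quirks.

Then reduce the variation, in this order:

- Standardize the larvae. Collect eggs over 24 hours or less and use one instar of similar size, such as early thirds, skipping any about to molt. Uniform larvae give a steeper curve, and a slope one third steeper needs a little over half as many insects for the same precision.
- Even out the deposit. Cabbage wax sheds water, so add about 0.02 to 0.05% Triton X-100 to every dip, including controls. Use leaves of similar age, avoid midribs, dip for ten seconds and dry fully.
- Sharpen the endpoint. Count larvae as dead if they cannot move in a coordinated way when prodded, and allow 72 to 96 hours for slower materials such as diamides or Bt. Keep control mortality below 10%.

To see which effort will pay, refit a few old runs with each disc entered separately and divide the Pearson chi-square by its degrees of freedom. A value near 1 means the scatter is mostly sampling error, so concentrate on dose placement and larval uniformity. A value around 2 or higher suggests uneven discs or a poorly fitting curve, so check wetting and the residuals first.

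If the intervals are still too wide, split your larvae across two runs, recenter the second on the first estimate, and fit them together with run in the model. Otherwise, expect halving the larvae to widen the interval by about 40% on the log scale.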